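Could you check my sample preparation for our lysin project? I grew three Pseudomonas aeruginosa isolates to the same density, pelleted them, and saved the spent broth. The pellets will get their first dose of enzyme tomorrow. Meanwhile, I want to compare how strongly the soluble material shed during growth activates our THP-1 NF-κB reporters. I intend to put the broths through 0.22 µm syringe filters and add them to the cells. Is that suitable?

Yes, go ahead and filter them. Filtration becomes a concern once bacteria have been killed with a lysin, because the enzyme may gather inflammatory debris into clumps that a membrane holds back. Your broth was collected before any enzyme was added, so those clumps cannot have formed. You are also asking about soluble shed material, which is what a filtrate supplies.

Use the same type of low-binding filter and the same volume for every isolate, and process uninoculated broth alongside them as your vehicle. Plate 100 µL of each filtrate and confirm that nothing grows overnight at 37°C.

For the assay, combine 20 µL of sample with 180 µL containing roughly 50,000 reporter cells, and incubate for 20 hours with antibiotics that cover all three isolates. Run a dilution series in triplicate with a known agonist as the positive control. Check cell viability too, since Pseudomonas broth can injure monocytes and depress the readout.

Divide each signal by that of the equally diluted vehicle, then compare the isolates at dilutions within the linear range.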